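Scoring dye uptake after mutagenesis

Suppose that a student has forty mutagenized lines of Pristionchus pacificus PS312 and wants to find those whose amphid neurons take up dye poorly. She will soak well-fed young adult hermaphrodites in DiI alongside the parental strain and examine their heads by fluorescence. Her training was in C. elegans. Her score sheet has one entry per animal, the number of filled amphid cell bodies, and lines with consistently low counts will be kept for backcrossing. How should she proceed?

An ordinary count against the parental strain answers this question. Experience with C. elegans becomes misleading when names are transferred to individual cells, since the dorsal trio that resembles ASK, ADL and ASI is most likely ADF, ASK and ADL in P. pacificus. This score sheet records only a total, which is the same whatever the cells are called.

Wash the worms once in M9, then incubate them for two hours at about 23°C in 300 µl M9 containing DiI at 1:150 (6.7 µM). Give them two washes in 800 µl M9 and about 30 minutes on an OP50-seeded NGM plate before mounting. Focus through the whole head so that both sides are included.

A fully stained parental animal has five filled amphid pairs, or ten cell bodies. The student should record the number in each animal, compare each line with the parents stained that day, and backcross the lines that consistently fall short.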